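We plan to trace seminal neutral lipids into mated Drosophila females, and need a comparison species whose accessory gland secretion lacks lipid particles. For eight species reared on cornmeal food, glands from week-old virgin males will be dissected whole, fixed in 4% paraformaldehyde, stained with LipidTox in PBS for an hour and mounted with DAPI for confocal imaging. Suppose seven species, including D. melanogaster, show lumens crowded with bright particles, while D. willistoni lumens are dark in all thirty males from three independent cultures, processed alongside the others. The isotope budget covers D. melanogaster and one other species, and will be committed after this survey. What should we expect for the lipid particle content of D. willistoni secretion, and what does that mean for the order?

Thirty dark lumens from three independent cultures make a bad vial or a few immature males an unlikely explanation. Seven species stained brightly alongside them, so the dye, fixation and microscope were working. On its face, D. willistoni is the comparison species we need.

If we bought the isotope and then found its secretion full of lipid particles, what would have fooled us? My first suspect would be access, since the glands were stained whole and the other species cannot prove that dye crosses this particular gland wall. Does anything in the survey separate a lumen without particles from one the dye never reached? A wall that excluded dye would be a property of the species, so it would darken all thirty males from every culture. The seven relatives would still stain. Both explanations predict exactly what we have, and more intact glands would not choose between them.

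I cannot work out from these facts whether this wall really is less permeable. It is a risk, and an expensive one, because the only comparison we can afford might then be between two species that both make particles. Opening the gland removes the uncertainty about access in about a day.

I therefore regard the particle content of D. willistoni secretion as unknown, and it could be high. I would hold the order, puncture further glands and restain with LipidTox. I would open D. melanogaster glands alongside to show that particles survive the handling, and confirm in transmitted light that secretion remains where I image. If particles appear, we need another comparison species. D. willistoni earns the isotope only if its exposed contents stay dark. I am confident that the present survey cannot justify the purchase.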